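Under a microscope, broth-grown Candida yeast missing one wall-cutting enzyme hang together in chains. Each chain founds just one colony, so plate counts run low. For unknown reasons the cells separate on a nutrient-poor agar, which offers a way to count them properly.

DNA cloning has its own hidden couples. Two unrelated fragments can occupy one circular molecule and pass as a single insert, even with a normal total length. Long reads expose the joins. In both fields, a plausible-looking object proves to be several.

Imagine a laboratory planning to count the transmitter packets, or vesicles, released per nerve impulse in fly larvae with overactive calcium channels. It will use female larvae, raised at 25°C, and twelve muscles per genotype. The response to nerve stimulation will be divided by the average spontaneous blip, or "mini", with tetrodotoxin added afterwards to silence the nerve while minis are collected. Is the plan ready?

It depends on one blip meaning one packet, and wherever bundles pass for individuals, each individual is credited with too much and the tally falls short. Minis may be this experiment's yeast chains, and a strongly affected mutant's output could read about 40% low.

The plan needs changing. Silencing the nerve or removing calcium abolishes giant blips, but those remaining are still oversized, probably because vesicles leave together. As with the yeast, seek conditions that yield singles. Leave out tetrodotoxin, and reduce calcium for each genotype separately until about eight stimuli in ten produce nothing. Most remaining responses should then be lone vesicles. Plot about 100, and use the first peak above the failures as the size of one packet.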